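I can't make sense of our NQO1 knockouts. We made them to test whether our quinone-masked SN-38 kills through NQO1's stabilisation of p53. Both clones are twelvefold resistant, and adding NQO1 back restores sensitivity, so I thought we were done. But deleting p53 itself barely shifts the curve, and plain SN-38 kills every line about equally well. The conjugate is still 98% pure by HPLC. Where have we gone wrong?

Your knockouts look fine, but they most likely show that NQO1 activates the prodrug. Reducing the quinone would release SN-38, which then kills through topoisomerase I without needing p53. That explains the resistance, the rescue and the equal sensitivity to free SN-38. HPLC purity only tells you about the material before it meets the enzyme.

The quickest test is to incubate a few micromolar conjugate with recombinant NQO1 and 200 µM NADH at 37°C, following SN-38 release by HPLC over two hours. Include no-enzyme, no-NADH and 10 µM dicoumarol controls. Acidify samples consistently so that SN-38 runs as the lactone.

Then measure free SN-38 and intact conjugate in parental, knockout and rescued cultures at about 2, 6 and 24 hours, including the medium because SN-38 escapes cells. I'd expect much less release in the knockouts, with other reductases or slow hydrolysis accounting for their residual sensitivity. If release is equal, compare intracellular drug retention next.

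For the genetic evidence, add back catalytically impaired NQO1 at matched expression, avoiding P187S because it is unstable. Showing that NQO1 loss still protects p53-null cells would settle the p53 question. I'd reframe the work around NQO1-dependent activation, which is a useful result given how many tumours lack functional p53.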